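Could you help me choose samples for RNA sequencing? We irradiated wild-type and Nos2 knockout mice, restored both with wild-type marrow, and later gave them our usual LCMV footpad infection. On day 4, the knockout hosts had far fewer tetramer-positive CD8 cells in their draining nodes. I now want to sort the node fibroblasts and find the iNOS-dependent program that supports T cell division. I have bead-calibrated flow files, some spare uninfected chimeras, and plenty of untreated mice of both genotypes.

Before sequencing, find out whether the knockout hosts' nodes enlarged. An inflamed node traps circulating lymphocytes, including the precursors of your tetramer-positive cells. Irradiated iNOS-deficient hosts can fail at this even though intact knockouts swell normally. A gene that restrains expansion could then appear to support it, and you would be searching for the wrong program. The evidence comes from few animals, so test it in yours.

1. Set up both chimera types beside unirradiated mice of both genotypes. If possible, also give both hosts knockout marrow. Knockout-into-knockout animals show whether the intact phenotype survives transplantation.
2. Include infected and uninfected mice in every group. Your spare chimeras can provide a first look.
3. Collect the same nodes on day 4, provided a pilot shows that effectors have not yet left. Sample blood and spleen from further mice around days 6 to 8.
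4. Record total cells, tetramer-negative bystander lymphocytes, and the number and frequency of specific cells.
5. Within each group, divide the infected geometric mean cellularity by the uninfected one, then repeat for bystanders. This is the deciding step: a ratio near one, while controls swell, indicates failed trapping. Compare groups through the group-by-infection interaction on log counts, with confidence intervals.
6. Read specific counts as expansion only if trapping is comparable, and check that their direction agrees with the unirradiated mice.

If both checks pass, sequencing is reasonable, although the responsible radioresistant cells could include leukocytes as well as fibroblasts.

If trapping fails, the stromal role is unresolved, and percentages will not rescue it because priming conditions differed. Spend the money first on stromal deletion without irradiation, or on cocultures of each stromal genotype with fixed numbers of T cells and dendritic cells. Coculture removes recruitment from the question but may overstate suppression.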